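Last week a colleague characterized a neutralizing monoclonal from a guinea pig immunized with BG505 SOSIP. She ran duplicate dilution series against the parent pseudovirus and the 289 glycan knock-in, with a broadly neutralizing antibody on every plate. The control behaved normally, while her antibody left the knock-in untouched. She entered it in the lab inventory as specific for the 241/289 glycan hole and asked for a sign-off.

The entry should read "P291S-sensitive, epitope unresolved," because this virus can escape C3/V4 antibodies just as completely. She should compare IC50 values across the parent, separate 241, 289 and 465 knock-ins, and C3/V4 mutants, flagging rises above twofold.

A hole assignment needs 241 sensitivity, tolerance of most C3/V4 changes, and a footprint excluding the fusion peptide. Escape at 357–360 or 396 leaves both C3 sites open. Accompanying glycan 339/392 dependence, with 241 tolerated, would support C3/V4. C3/465 fits poorly, since it predicts 241 and 289 tolerance alongside T465N loss, itself an unproven discriminator.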